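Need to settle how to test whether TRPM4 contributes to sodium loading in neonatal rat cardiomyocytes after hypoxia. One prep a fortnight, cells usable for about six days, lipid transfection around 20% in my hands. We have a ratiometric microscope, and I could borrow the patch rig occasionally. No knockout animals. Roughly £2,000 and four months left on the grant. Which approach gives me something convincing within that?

I'd use SBFI imaging with TRPM4 siRNA. If your 20% comes from plasmids, it needn't deter you, because siRNA enters neonatal myocytes much more readily.

Use the first prep to test two siRNAs against a non-targeting control, at 25 to 50 nM with RNAiMAX on day one. Check transcript at 48 hours and protein at 72 to 96, and settle the hypoxia duration on spare coverslips. If knockdown is below about 70%, switch to ready-made adenoviral shRNA. Get a quote and check biosafety approval now, since it could take half your budget.

Spend the next five preps imaging on days four and five, counting each prep as one replicate, which leaves about two spare. Record through hypoxia and reoxygenation if possible, with normoxic controls and a final gramicidin calibration. Include 10 µM cariporide to show that you can detect reduced loading, and check pH in parallel because acidosis affects SBFI.

Borrow the patch rig just to confirm loss of the calcium-activated cation current. Inhibitors alone won't convince: 9-phenanthrol has off-target effects and UV fluorescence, and CBA's activity varies by species. NBA is a reasonable supporting experiment if you verify block in your rat cells.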